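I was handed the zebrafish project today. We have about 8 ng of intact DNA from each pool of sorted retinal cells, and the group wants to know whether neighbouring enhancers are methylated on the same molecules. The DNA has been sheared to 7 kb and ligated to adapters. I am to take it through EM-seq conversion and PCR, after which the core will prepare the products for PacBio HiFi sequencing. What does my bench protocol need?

My first instinct is to follow the kit, denaturing in 20% formamide at 85 °C, and add cycles if the yield is poor. But a strand broken anywhere between its adapters will not amplify, and 7 kb is a large target for heat damage. Extra cycles would just recopy the survivors. That loss comes before sequencing, so using PacBio does not spare me.

I should let formamide do more of the melting. After TET2/BGT protection and cleanup, I will elute in 6.6 µL and add 13.4 µL formamide, making about 67%. Then I will heat at 80 °C for 10 minutes, chill at once and add deamination reagents to 100 µL. APOBEC tolerates the remaining 13.4% formamide, so I need no cleanup in between. Afterwards I will purify, amplify with KOD One and remove short products.

I expect more library and probably more distinct molecules, although breakage is only the likely explanation. I will split one pool between both conditions, keep the cycles equal, and compare yield, spike-in conversion and duplicates at matched depth.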